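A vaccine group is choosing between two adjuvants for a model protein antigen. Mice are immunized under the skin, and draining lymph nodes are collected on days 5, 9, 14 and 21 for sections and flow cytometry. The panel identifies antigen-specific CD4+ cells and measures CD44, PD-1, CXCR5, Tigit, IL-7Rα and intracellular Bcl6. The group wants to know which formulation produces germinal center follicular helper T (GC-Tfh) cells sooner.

A population's Bcl6 mean fluorescence intensity (MFI) can be pictured as three contributions: a naive baseline N, an increment P from dendritic cell priming, and an increment D from later differentiation requiring B cells.

Intermediate PD-1+ CXCR5+ cells read roughly N + P. In influenza-draining nodes, so do the PD-1^hi CXCR5^hi cells that appear before GCs. Once GCs mature, that high gate reads N + P + D, which is far greater. A positivity threshold just above N accepts both stages, so an adjuvant that merely fills the gate quickly could wrongly win.

To expose D, subtract the baseline and divide by the priming increment:

R = (high MFI − naive MFI) / (intermediate MFI − naive MFI) ≈ 1 + D/P.

R should be near 1 before GCs and well above 1 at their peak. The procedure follows from this.

1. For each adjuvant and day, establish whether GCs exist by counting GC B cells and imaging GL7+ IgD-negative regions.
2. Partition antigen-specific CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates with unchanging boundaries.
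3. Measure Bcl6 MFI in every gate and in naive cells.
4. Compute R for each mouse. Show the raw MFIs beside it, because P can vary too.
5. Assign GC-Tfh status only where GCs exist and Bcl6 is clearly above intermediate. Verify that these cells track GC B cells, then compare onset between adjuvants.
6. After early expansion, split intermediate cells into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Check that Bcl6 ascends from Tigit-negative to Tigit+ to GC-Tfh cells. Skip this split while nearly all responders express Tigit.

This reasoning compares populations and does not trace individual cells. Evidence across labs is mixed, and protein immunization may have its own timing, so measure the fold change against GC kinetics in a pilot with each formulation.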